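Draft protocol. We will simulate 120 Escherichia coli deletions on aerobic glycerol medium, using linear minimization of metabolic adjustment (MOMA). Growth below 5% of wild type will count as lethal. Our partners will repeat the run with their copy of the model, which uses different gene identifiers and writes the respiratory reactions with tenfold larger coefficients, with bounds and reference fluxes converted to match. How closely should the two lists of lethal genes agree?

Comments. The objective totals numbers that each have their own arbitrary unit. Any such total gives most weight to whatever happens to be expressed in the largest numbers, so the optimum depends on bookkeeping.

Here the numbers are flux changes. Your partners' respiratory fluxes are a tenth of yours for identical chemistry, so their solver can adjust respiration at a tenth of the cost. It may choose different detours, raising or lowering growth and carrying some genes across your cutoff. How many will cross in this model is unknown.

Neither linear nor quadratic MOMA guarantees that equivalent models agree on lethality. Distance in metabolite turnover is independent of scaling, so amend the protocol:

1. Split reversible reactions into nonnegative forward and backward fluxes, in both model and reference.
2. Calculate each intracellular metabolite's turnover by summing coefficient times flux over the reactions producing it.
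3. For each deletion, minimize the summed absolute changes from wild-type turnover, keeping steady state and bounds.
4. Confirm that both copies give the same optimal distance and the same range of growth at that distance.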